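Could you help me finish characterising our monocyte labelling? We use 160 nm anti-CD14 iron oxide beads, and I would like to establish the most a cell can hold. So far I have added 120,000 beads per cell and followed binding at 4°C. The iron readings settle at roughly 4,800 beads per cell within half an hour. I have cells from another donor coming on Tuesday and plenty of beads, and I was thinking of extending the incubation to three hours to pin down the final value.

The usual approach is to incubate once with excess beads and call the fitted plateau the capacity, but that can come out two- to threefold too low. The excess may be illusory. If only a small fraction of beads carry enough well-oriented antibody, binding stops when that fraction is gone. Three hours in the same liquid is therefore unlikely to help much. Spend Tuesday replacing the beads instead.

Divide the monocytes into aliquots of one million in 100 µL of cold PBS with BSA, and assign them to one, two, three, four or five rounds. A round consists of adding 120,000 fresh beads per cell, holding at 4°C for 30 minutes with a gentle mix every 10 minutes, and pelleting at 300 × g for 10 minutes. Throw away the supernatant each time, however rich in beads it looks, and resuspend the cells for the next dose.

As each aliquot finishes, give it two centrifugal washes, count the cells, and measure iron against standards made from known bead amounts plus cells. Plot beads per cell against round number. The capacity is the height at which this plot goes flat, which may well be by round three.

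Run two controls alongside. Take CD14-negative cells through every round, because background sticking accumulates and must be distinguished from real gains. Also give one monocyte aliquot 360,000 beads per cell for 90 minutes, matching three rounds in dose and incubation time. Support for replacement over one large dose is thin, and this will show whether it matters for your product.

The depletion explanation is also unproven. If you have spare cells, offer them used supernatant or unused beads at equal concentration. Weaker binding from the used material would support it.

For now, record 4,800 as an apparent plateau at your dose. It becomes the capacity only if new beads fail to raise it.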